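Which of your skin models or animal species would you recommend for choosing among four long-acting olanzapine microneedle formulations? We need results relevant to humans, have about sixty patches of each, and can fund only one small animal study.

I'd screen all four in full-thickness excised human skin, then compare the best two in minipigs. Their skin resembles ours in thickness and structure, whereas thin rat skin can flatter a weak formulation.

1. Use about ten patches per formulation for content, strength and impurities, since olanzapine can oxidise.
2. Apply twelve of each across three skin donors at 32 °C, using the intended applicator and wear time. Measure insertion depth and drug deposited. Unscalded pig skin is a good substitute.
3. Test six of each for release at 37 °C under sink conditions, protected from light. Advance the two that best combine reproducible deposition, low burst and a practical human patch size.
4. Set wear time on a live minipig, checking two patches of each for attached tips and residual drug at 24, 48 and 72 hours. Tips made mostly of poorly soluble drug can take days to detach there, despite needing only hours in excised skin. Humans may need less time.
5. After washout, dose three or four minipigs per formulation, sampling before dosing, at 2, 6, 24, 48 and 72 hours, a day after removal, then twice weekly until beyond the intended dosing interval. An earlier intravenous dose, followed by washout, gives absolute bioavailability.
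6. Choose on sustained concentrations, peak-to-trough ratio and skin reactions, assaying used patches for an upper bound on each dose.

Screening and the wear check leave about 25 patches of each, so check beforehand that six or so per pig should give levels measurable by LC-MS/MS. If not, or if minipigs are unaffordable, compare all four in rats, six per group, and rely on human skin to judge insertion. Excised skin alone cannot establish performance over weeks.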